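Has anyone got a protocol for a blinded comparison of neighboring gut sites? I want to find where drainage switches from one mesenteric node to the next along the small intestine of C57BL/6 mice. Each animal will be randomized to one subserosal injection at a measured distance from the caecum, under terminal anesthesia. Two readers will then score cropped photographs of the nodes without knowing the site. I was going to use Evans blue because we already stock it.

Keep the design and replace the Evans blue with AMI black Chinese calligraphy ink. Finding a boundary requires each injection to represent a short piece of gut. At the usual 2%, both Evans blue and Chicago blue travel too widely along the mouse intestine and through its lymphatics and nodes. Your readers could agree perfectly and still give you blurred territories.

The AMI ink holds its position in the wall while marking the draining node within seconds. Staying put is not sufficient by itself, since Pelikan India ink and graphite do that without visibly draining. This distinction comes from looking at one example of each material, without quantification, so write the actual product into your protocol.

For each mouse, proceed as follows.

1. Induce non-recovery isoflurane anesthesia, and inject 0.1 mg/kg buprenorphine and 5 mg/kg carprofen under the skin.
2. Shave the belly, sterilize it, and cut along the midline for up to 3 cm.
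3. Ease the gut and nodes onto a moistened cloth and locate the allocated site. Remoisten every 2–5 minutes.
4. View the site at 6× through a surgical microscope. Holding the bowel gently, pass a 29G needle horizontally into the subserosa, bevel up.
5. Inject 10 µl of the ink as it comes. A small pocket shows that you have avoided the lumen, so try again if you see none.
6. Track the lymphatics to the nodes and photograph them 1 minute after injection.

A different ink or a failed map warrants a reference injection of 10 µl under the ileal serosa. Within a minute, you should have a tight spot and one dark node, at the caecal end of the row of four similarly sized mesenteric nodes. Switch dilution or product when a well-formed pocket spreads or will not drain.

Give your readers the 1-minute AMI photographs, have them score every node separately, and place each boundary between the adjacent sites at which the marked nodes change.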